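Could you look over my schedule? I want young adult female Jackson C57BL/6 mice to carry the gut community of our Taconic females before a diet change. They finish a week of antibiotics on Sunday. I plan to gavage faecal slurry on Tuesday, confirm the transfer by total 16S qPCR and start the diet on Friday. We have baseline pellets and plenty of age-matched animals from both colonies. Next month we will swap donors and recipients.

Friday is too early, because gavaged communities need about a week to resemble donors. On Tuesday, house each recipient with one untreated Taconic female instead, which gives a donor-like community in about a day. Keep pairs together for two weeks, since stability after earlier separation is unknown. Donors will share the diet.

Sequence pellets on days one and three, looking for donor variants gained and native variants lost. Total 16S rebounds even without transfer, so it cannot confirm engraftment.

Pilot the swap separately for four weeks. Gavage can fail in one direction despite antibiotics, and co-housing may not rescue it.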